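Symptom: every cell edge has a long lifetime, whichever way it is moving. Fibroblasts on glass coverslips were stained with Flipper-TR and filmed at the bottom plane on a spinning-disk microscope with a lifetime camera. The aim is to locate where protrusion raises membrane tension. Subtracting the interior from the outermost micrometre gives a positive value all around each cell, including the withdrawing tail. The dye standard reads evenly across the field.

Likely cause: membrane adhered to glass reads about 0.25 ns shorter than free membrane. A spinning-disk slice, like any confocal slice, catches free membrane curving upward at the outline. This best explains a 1–2 µm rim that needs no actin activity and inflates edge-minus-interior values.

Remedy: plot lifetime against distance inward to at least 10 µm. Subtract the profile of shape-matched cells arrested with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. Without that control, exclude the outer 2 µm. Protrusive tension appears as a roughly linear decline beyond the rim.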